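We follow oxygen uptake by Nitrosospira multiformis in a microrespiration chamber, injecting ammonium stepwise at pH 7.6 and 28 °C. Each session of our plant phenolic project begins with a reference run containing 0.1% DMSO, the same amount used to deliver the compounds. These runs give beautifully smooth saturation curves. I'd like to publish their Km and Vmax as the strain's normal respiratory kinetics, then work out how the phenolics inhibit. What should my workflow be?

Your most important step is to record curves without DMSO. At 0.1%, it can cut whole-cell apparent Km and Vmax by approximately 10% to a third with no growth penalty, and your organism appears more sensitive than Nitrosomonas europaea. An oxygen sensor does not avoid an effect on the cells. When both parameters shrink together, low-substrate rates hardly move and the curve remains smooth. Evidence is narrow and differs among labs, so establish the effect in your chamber.

1. Label your present estimates as measured in DMSO and likely to be low. Decide what deviation you can accept, for example 10%.

2. Prepare about four independent washed cultures, and divide each into solvent-free and 0.1% DMSO portions. Add 0.05% and 0.2% portions to examine dose dependence.

3. Titrate each portion to saturation, using parallel chambers or alternating the run order. Rinse thoroughly, keep oxygen plentiful and subtract background respiration.

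4. Maintain pH 7.6 and 28 °C, and specify whether substrate means total ammonium or free ammonia. The free fraction is 1/(1 + 10^(pKa − pH)), about 0.027 with a pKa of 9.15.

5. Fit v = Vmax × S/(Km + S) to every run, where v is uptake per unit biomass and S is substrate concentration. Within each culture, form DMSO-to-solvent-free ratios for Km and for Vmax. Looking only at Vmax/Km could conceal both changes.

6. On the log ratios, compute mean ± t × SD/√n, with t = 3.18 for four cultures, and exponentiate. Keep the old runs as references only if both 95% intervals sit wholly within your tolerance. Failing to find a significant difference is not enough.

7. Publish the solvent-free means with confidence intervals across cultures, and describe any solvent bias separately.

8. For mechanism work, dissolve the phenolics in medium as far as solubility permits, because DMSO's own effect can resemble uncompetitive inhibition. Where solvent is essential, use one minimal concentration across doses and include both solvent-only and solvent-free runs.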